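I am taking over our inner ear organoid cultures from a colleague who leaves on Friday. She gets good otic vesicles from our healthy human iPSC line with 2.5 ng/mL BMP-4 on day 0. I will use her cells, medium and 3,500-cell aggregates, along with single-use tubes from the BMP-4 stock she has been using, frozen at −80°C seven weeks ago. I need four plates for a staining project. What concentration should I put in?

Add 2.5 ng/mL, just as she did. A dose needs resetting when the BMP-4 lot or supplier changes, which can reportedly shift it as much as sixteenfold. You would then titrate for a day 3 outer epithelium about 36 µm thick. Your tubes come from her own stock, properly stored and well under six months old, and the line and format are unchanged, so set up all four plates. Results are mixed between labs, so check yours with the usual otic staining around day 21.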